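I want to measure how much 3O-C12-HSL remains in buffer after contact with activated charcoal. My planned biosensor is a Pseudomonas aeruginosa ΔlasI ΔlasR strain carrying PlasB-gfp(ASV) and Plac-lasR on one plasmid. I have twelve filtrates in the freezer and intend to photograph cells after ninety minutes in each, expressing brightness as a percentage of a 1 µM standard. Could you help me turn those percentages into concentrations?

First establish that your sensor can respond. Plac-lasR may supply no detectable receptor activity in P. aeruginosa, and dark cells would make the charcoal look perfectly effective. Use a ΔlasI host that retains chromosomal lasR. Labs have had mixed results, so check both hosts, each carrying the plasmid, with solvent or 1 µM signal for six hours. Keep the double mutant only if it induces.

Next, reconsider the ninety minutes. GFP(ASV) can have a half-life near six hours here, so brightness builds slowly. Follow weak and strong standards for at least six hours before choosing a reading time. Give each filtrate fresh, uninduced exponential cells, since earlier fluorescence lingers.

Finally, replace the single standard with a curve, because the response is nonlinear and 1 µM may fall short of its maximum. Run solvent alone and log-spaced standards from about 1 nM to at least 10 µM in matching buffer. Confirm a plateau and add standards around the midpoint. Dilute filtrates into that rising region, check that growth matches the standards, interpolate, and multiply by the dilution factor.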